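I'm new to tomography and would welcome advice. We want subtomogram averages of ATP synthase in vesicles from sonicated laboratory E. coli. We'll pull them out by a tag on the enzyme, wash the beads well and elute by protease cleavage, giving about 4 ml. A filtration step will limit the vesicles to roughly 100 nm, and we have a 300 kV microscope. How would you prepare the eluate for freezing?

People usually fret about specimen thickness, but vesicles that small are well within reach at 300 kV.

I'd think more about fishing a large object out of a lysate in a single binding step. Smaller things tend to come along, and when the signal is faint, their combined background can matter even if none is identifiable. Bacterial proteins, membrane scraps and your protease would probably make the synthases harder to align, and you might conclude that you just need many more tomograms.

I would use gel filtration and freeze the void. In single-particle work on cell-derived vesicles, this can greatly improve images that remain poor after washing. For bacterial tomography I only suspect a benefit, so test it. Take the eluate down to 0.5 ml, spin for 2 minutes at 10,000g, and run a Superose 6 Increase 10/300 in cold elution buffer. Collect the peak near 8.5–9 ml, concentrate to around 30 µl and plunge immediately. Freeze some unfractionated eluate too, equally rich in vesicles, and compare contrast and distribution in similar ice before committing to a full collection.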